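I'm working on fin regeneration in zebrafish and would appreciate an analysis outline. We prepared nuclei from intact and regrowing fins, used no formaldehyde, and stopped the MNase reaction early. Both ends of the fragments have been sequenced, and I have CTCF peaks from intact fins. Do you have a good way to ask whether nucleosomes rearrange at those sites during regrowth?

Begin with a plot of fragment size versus midpoint distance from the motif in intact fins, where you know CTCF binds. Look for a central cluster near 122–137 bp. Not every laboratory sees this, so establish it in your fish. Such fragments overlap the customary mononucleosome range, meaning that bound factor could be mistaken for a nucleosome.

Next, choose a flanking window above that cluster, initially 162–188 bp. Your short digest should leave many nucleosomes this long. Accept losing the 138–161 bp reads, textbook 147 bp fragments included, and analyse the central class on its own.

For both classes, collect midpoints into 10 bp bins, apply three-bin smoothing and normalise to the plot's mean. Group sites by their central signal in intact fins. Carry those groups and windows over to equally digested regenerating fins.

If the centre weakens while the arrays persist, you still cannot tell whether CTCF has gone. Repeat CTCF ChIP in both tissues, and compare H3 ChIP after brief and extended digestion. Central H3 that declines with digestion would point to fragile nucleosomes.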